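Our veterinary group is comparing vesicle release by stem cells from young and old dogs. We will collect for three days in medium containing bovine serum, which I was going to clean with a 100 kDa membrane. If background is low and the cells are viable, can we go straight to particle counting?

You could mistake poorly fed cells for naturally low producers. That membrane strips most protein, including growth factors, so viable cells may grow slowly even in 10% serum.

Precipitation clears particles similarly and keeps about four times more protein. Add 10 mL of sterile 50% w/v polyethylene glycol 6000 per 40 mL of serum, incubate overnight at 4°C, and spin at 1,500 × g for 30 minutes. Supplement at 5% with the sterile-filtered supernatant. Evidence is limited, so check three-day proliferation in both age groups against the equivalent 4% untreated serum.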